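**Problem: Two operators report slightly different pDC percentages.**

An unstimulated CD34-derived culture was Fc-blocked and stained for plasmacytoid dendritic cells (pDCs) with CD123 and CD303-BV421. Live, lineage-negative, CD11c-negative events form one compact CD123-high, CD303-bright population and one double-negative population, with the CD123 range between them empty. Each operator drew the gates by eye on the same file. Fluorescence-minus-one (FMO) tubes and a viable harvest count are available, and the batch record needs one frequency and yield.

**Likely cause:** The operators placed their boundaries differently.

**What to rule out:** These cultures can be overcounted when CD123-intermediate cells bind CD303 antibody nonspecifically, probably through CD64. That binding can escape both a conventional block and an FMO, and it is addressed by combining human IgG with a commercial Fc blocker. This sample has no intermediate population, so there are no such cells to inflate the count. The existing file can be analyzed normally.

**Solution:**

1. Agree on common singlet, viability, lineage and CD11c gates.
2. Set the CD303 boundary from its FMO, which shows the background and spillover spread in that channel.
3. Draw the pDC gate around the CD123-high cells above that boundary.
4. Divide the events in this gate by all live singlets to obtain the frequency, making sure that both operators use this denominator.
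5. Multiply that fraction by the viable harvest count to obtain the yield.

Save the gates as a shared template, and enter the result in the batch record without restaining.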